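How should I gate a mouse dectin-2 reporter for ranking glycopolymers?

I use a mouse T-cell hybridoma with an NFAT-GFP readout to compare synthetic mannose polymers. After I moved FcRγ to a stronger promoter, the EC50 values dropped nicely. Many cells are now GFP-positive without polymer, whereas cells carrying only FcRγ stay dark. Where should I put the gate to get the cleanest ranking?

The usual fix is to move the gate above the untreated population, but that assumes those cells are resting. Yours may well be stimulated already. Dectin-2 can bind mammalian high-mannose glycans, and abundant FcRγ can make that weak interaction visible.

To find out, split the culture into normal medium, 25 mM mannose as a nonclustering competitor, and 25 mM galactose as a nonbinding control. Wait about two days, because a brief block leaves old GFP in place. Mock-stimulate for 16 hours with the sugars still present and run the cells. Also check that mannose leaves a dectin-2-independent response, such as that to ionomycin, intact.

Selective dimming in mannose points to glycans in the culture, whether on cells or in serum. There is little evidence on how widely this occurs, so let the test decide for your hybridoma.

Before ranking polymers, titrate one on both promoter versions and compare channel capacity, which is the mutual information between dose and GFP maximized over dose probabilities. Your lower EC50 may have come with more overlap between doses, and no gate can recover that lost information.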